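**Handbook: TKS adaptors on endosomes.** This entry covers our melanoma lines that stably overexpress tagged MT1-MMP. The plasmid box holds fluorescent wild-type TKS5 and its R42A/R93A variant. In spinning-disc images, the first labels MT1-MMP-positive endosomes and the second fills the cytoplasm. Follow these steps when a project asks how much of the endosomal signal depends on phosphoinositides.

1. Make R42A and R93A separately, because together they remove two functions.
2. Check each for lipid binding and MT1-MMP co-immunoprecipitation before crediting lipids. Expect R42A to lose detectable lipid binding but keep the association, and R93A to do roughly the reverse.
3. Measure intensity in segmented endosomes at matched TKS5 and MT1-MMP levels, because extra MT1-MMP drives recruitment. Expect a slight drop with R42A and loss with R93A.
4. Judge the lipid contribution from R42A, since the double mutant overstates it. Recheck before extending the conclusion to endogenous MT1-MMP levels.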